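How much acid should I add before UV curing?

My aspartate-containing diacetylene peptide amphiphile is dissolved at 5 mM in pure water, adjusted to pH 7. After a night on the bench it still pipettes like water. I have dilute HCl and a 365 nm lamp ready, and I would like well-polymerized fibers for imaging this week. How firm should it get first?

You may need no acid at all. Runny solutions can contain long fibers, and neutralizing their charge can hinder polymerization, seemingly by changing the packing the reaction depends on. Irradiate an aliquot as it is, beside others at pH 5 and 9. Take spectra from half a minute to an hour, compare the integrated 400–700 nm absorbance, and fine-tune the pH around the largest value. Use that condition even if it never gels. Neutral pH is not established as best for every sequence, so do include the flanking samples.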